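A PCR test for papillomavirus integration may watch just a hundred bases of viral DNA. It registers integration when a break interrupts that stretch, so viruses broken elsewhere pass as intact, and integration is undercounted.

Peptide chemists likewise rely on one X-ray peak, at 4.8 Å, to recognise the structures called β-sheets. Some fibrils contain sheets yet lack the peak, possibly because they pack obliquely. Both tests recognise one version of their target and report the others as absent.

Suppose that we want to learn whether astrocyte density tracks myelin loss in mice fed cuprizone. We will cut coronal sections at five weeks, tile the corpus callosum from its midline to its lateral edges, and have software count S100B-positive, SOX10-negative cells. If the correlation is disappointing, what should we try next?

One signature is being asked to represent a varied population, and any members without it will drop silently from the total. The protein S100B is our watched stretch of DNA, and astrocytes lacking it are the viruses broken elsewhere. Tiles rich in those cells will read low, which could blur a real relationship with myelin.

No analogy tells us where such cells live, but that much is known. S100B labels nearly all GFAP-positive astrocytes at the demyelinating midline, while laterally it can miss about a third. Its neat, easily counted cell bodies matter less than that gap.

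Before adding mice, stain spare sections for GFAP, S100B, SOX10 and DNA. Among SOX10-negative cells carrying either astrocyte marker, find the share that each detects, treating midline and lateral tiles separately. Then recount the demyelinated lateral tiles with GFAP, by hand if necessary, and report them as GFAP-positive astrocytes.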